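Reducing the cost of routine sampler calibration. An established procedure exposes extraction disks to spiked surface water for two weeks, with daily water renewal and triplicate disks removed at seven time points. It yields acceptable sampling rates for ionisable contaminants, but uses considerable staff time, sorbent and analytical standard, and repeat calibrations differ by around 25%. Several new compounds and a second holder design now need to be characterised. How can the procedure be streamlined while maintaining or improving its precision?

The best saving is to calibrate all the compounds as one mixture, with both holders in the same tank, and cut to triplicates at days 4, 9 and 14. That takes nine disks per holder instead of 21 and still reveals marked lag or curvature. Add day 2 for the first run with new compounds and fit only the linear part, since some can reach half of equilibrium in about six days even behind a membrane. Once linearity is established, a single endpoint within that range will do for routine checks. If either holder leaves an Empore anion-exchange disk bare, sample it at days 1, 2 and 4 and keep deployments equally short, as these disks can weaken and become hard to process after about a week in fast flow.

The 25% variation probably arises mainly between runs, so extra disks within a run will not remove it. Confirm this by comparing within-run and between-run scatter in the existing data, and refit those data with three time points to test the reduced design. Then fix the temperature, rotate holders on a carousel at a set speed, and use one batch of water with consistent pH and conductivity. Include two previously calibrated compounds to track remaining shifts. Two small independent runs are worth more than one large one.

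Renew the water every three or four days, provided depletion stays below about 10%. Eighteen disks sampling 0.05 L/day each would need about 36 L for four days. Calculate rates from concentrations measured before and after each renewal, and keep more frequent renewal for unstable compounds.

If labour is the main cost, pumped flow-through dosing is better. If standard is scarce, follow depletion from a single spike in small vessels, with a disk-free control and a final disk extraction to confirm mass balance.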